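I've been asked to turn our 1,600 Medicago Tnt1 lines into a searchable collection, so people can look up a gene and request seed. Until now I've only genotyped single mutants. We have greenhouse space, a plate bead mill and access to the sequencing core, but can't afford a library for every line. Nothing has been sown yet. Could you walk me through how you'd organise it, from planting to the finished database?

I'd sequence Tnt1 junctions from three-dimensional pools.

1. Scarify, chill and sow in barcoded pots. Keep one plant per line, and harvest its own seed, because siblings carry different insertions.
2. Bead-mill young leaves in plates, extract and normalise the DNA.
3. Pool in a 12 by 12 by 12 grid, giving 36 pools. Pilot known mutants at that dilution first.
4. Shear, ligate adapters and amplify both Tnt1 ends, aiming for five million read pairs per pool.
5. Map to the parental genome, usually R108. Assign sites above background in one pool per dimension, and flag shared or incomplete addresses. Sum both ends and keep weak or one-ended sites, since junctions can amplify very unequally but each behaves consistently across pools.
6. Confirm about 50 assignments by PCR in progeny, including weak and one-ended calls.
7. Publish a searchable table with gene, A17 equivalent, position, confidence and seed stock, plus BLAST and a request form.

Bag plants before pods drop, and store seed cold and dry.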